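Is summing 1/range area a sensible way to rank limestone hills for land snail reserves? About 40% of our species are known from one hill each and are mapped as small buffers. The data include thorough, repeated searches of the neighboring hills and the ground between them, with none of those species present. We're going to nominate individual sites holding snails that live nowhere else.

Yes, use 1/A as planned. Single-locality species become a concern when they create scattered hotspots surrounded by unsampled land, where a peak might only show where someone collected. Your surroundings have been searched thoroughly, and the snails are absent from them. Sharp peaks on individual hills are therefore just what you want to find, and softening the weights by adding a constant to A could conceal them. Add up 1/A for the species on each hill, rank the totals and nominate the highest-scoring sites.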